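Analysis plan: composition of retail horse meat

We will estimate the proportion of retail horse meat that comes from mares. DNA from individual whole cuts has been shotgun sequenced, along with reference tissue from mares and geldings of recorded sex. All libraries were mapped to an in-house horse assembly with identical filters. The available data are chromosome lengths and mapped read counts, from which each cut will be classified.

For each sample, we will divide X reads per base by reads per base on each of the 31 autosomes. The mean ratio is Rx, with SE equal to the ratios' standard deviation divided by √31.

Thresholds will be derived from the observed distribution. The human limits of 0.80 and 0.60 could leave mares unclassified and understate their share, because Rx can fall below theory regardless of depth. Sheep on Oar_v4.0, for example, sit near 0.74 and 0.42 and take provisional limits of 0.65 and 0.50. Whether our assembly behaves similarly is unknown.

We will therefore plot Rx, confirm two modes and locate them by k-means (k = 2), treating the upper as XX. Two separated thresholds will go in the gap. A female call will require the whole interval Rx ± 1.96 × SE to lie above the higher, and a male call below the lower. Other cuts will remain undetermined.

We will verify a roughly twofold difference between clusters and correct calls for the reference tissues. Cuts outside both clusters will be examined for mixtures or chromosomal abnormalities.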